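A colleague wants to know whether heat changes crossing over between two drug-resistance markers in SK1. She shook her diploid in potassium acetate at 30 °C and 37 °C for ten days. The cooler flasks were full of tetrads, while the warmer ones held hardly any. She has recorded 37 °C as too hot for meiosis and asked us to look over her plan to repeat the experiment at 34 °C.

She should try solid medium before giving up on 37 °C. The upper limit for sporulation depends on the culture method, and most SK1 cells can form asci on agar at a temperature where few do in liquid. She should resuspend overnight YPD cultures in water, spread them on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, and incubate for ten days. The 30 °C controls belong on plates too, so that only temperature differs. Counting four-spored asci separately will then tell her whether she has enough to map.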